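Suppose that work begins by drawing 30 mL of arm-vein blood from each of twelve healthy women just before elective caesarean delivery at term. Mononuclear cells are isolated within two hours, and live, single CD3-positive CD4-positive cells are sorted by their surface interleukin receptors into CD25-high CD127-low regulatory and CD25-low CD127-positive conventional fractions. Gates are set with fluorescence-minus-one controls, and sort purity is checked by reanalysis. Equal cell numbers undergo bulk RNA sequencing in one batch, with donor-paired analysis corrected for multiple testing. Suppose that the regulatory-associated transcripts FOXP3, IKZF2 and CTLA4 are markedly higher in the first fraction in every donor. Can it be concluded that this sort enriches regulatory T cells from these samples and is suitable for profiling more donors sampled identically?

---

The CD25-high CD127-low gate was established largely in blood from nonpregnant adults, so we should consider whether term pregnancy changes its meaning. Activated conventional T cells can raise CD25, lower CD127 and transiently express FOXP3 and CTLA4, which makes them plausible impostors. That would weigh heavily in decidua or inflamed tissue. Here we have peripheral blood from healthy women before planned surgery, without labour or stimulation in culture. IKZF2 is also higher in every donor, and although no single marker is exclusive, all three rising markedly together is much more naturally explained by regulatory cells. Some activated cells could be present without undoing enrichment.

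Pregnancy might also shift receptor levels or reduce the yield. Thirty millilitres should contain roughly 15 to 25 million CD4 cells, of which about 5 percent are regulatory. Even if we lost nine tenths during isolation and sorting, we would keep around a hundred thousand, ample for bulk sequencing. The fluorescence-minus-one controls define background in these very samples, and reanalysis checks that the fractions separate. Starting within two hours leaves little time for receptor drift, and both fractions share the same handling.

We should also ask whether the confirmation is circular or technical. Had we relied on the transcripts for CD25 and CD127, we would mostly have been restating the gate. FOXP3, IKZF2 and CTLA4 played no part in selection, so they provide separate evidence. Equal inputs, a single batch and paired analysis remove the obvious alternative explanations, and twelve donors agreeing in direction would occur by chance about once in two thousand times for a given gene. Bulk averages cannot show that every cell is regulatory or suppressive, but enrichment requires neither, and the future donors will come from the same population under the same conditions.

Yes, we can conclude with high confidence that this sort enriches regulatory T cells from these samples, and we can proceed to profile more donors sampled in the same way.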